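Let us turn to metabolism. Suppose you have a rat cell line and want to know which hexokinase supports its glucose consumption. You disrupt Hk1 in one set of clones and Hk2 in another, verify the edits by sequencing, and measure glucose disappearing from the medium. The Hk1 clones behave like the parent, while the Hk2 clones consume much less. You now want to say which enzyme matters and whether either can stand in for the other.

Measure every hexokinase in your own starting cells before you interpret either knockout. Use RT-PCR and isoform-specific immunoblots, with an expressing line beside each to prove the assay works.

Why? Imagine that Hk1 was silent all along. Your first knockout removed nothing, and your second left the cells without both enzymes. More clones would simply repeat the pattern. The same trap can occur in human HAP1 cells, which may lack FASTKD2 before any editing. Laboratories get different answers on that, so test the flask you actually use.

If Hk1 is absent, report it and study its loss in a line that expresses it. To ask about substitution, restore it in both parental and Hk2 knockout cells, with empty-vector controls. A narrower gap in glucose consumption supports compensation.

Then blot the family again in your clones, because removing one member can push another up or down, and see that rescue resets the levels. If all were present and the others stayed put, your ordinary reading holds.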